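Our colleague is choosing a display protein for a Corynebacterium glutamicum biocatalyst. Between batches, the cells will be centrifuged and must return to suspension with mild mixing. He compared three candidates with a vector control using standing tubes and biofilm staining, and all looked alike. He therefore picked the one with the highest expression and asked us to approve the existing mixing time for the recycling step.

Approval should wait, because his process packs cells together and his assays never did. A protein that looks inert in both could still make pellets slow to disperse. He should centrifuge density-matched cultures identically, retain the liquid, and roll the undisturbed pellets gently at one fixed speed. Vortexing would hide the difference. He should then plot upper-liquid OD600 over about two hours in three independent runs. An area under the curve below the control's flags slower release, assuming fully resuspended ODs agree. The chosen strain's mixing time then needs confirming in the actual equipment.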